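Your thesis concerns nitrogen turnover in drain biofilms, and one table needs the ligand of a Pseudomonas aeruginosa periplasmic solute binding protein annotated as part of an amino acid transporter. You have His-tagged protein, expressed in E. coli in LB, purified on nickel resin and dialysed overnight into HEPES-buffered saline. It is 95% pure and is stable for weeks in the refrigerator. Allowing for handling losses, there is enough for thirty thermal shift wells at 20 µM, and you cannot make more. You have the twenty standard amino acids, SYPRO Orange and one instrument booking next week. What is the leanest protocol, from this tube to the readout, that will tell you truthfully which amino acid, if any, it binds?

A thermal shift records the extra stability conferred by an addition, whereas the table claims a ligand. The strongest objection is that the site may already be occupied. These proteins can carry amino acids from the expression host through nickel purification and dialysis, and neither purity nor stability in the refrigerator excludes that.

The booking is not until next week, which leaves several days to work on the sample. Can they be used to empty the site without endangering the protein? Further dialysis should help. A tight ligand escapes slowly because it keeps rebinding, so it needs time and repeated fresh buffer. Keeping the sample in one cassette throughout limits handling losses.

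Thermodynamics alone would not make this seem essential, because excess ligand should stabilise a filled protein further. The reason to insist is empirical. Binding proteins purified in the ordinary way sometimes fail to respond to their own ligand at millimolar levels, yet respond strongly after about four dialyses. How often is unknown, and carryover remains an inference. Only a comparison before and after treatment would show whether yours behaves this way, and your supply is better spent on the treated screen.

Dialyse with vigorous stirring through four buffer changes before the booking. Run twenty wells of 20 µM protein with SYPRO Orange and individual pH-matched amino acids at 1 mM, plus four buffer controls. Repeat shifts above 2 °C with what remains, and treat a flat panel as inconclusive.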